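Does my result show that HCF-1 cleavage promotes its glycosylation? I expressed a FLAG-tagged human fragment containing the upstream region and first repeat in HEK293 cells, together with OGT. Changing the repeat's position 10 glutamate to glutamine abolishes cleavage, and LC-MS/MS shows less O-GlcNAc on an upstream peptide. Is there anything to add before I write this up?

That pattern can arise from the substitution alone. The glutamate normally weakens the repeat's hold on OGT carrying UDP-GlcNAc. With glutamine there, OGT docks more tightly and cannot cut, which probably keeps it away from your upstream sites. Alanine, aspartate and serine cause the same trouble.

The most useful addition is a docking mutant. Keep the glutamate and change threonines 17, 19, 21 and 22 to alanine. Back it up by deleting the whole repeat. The upstream region recruits OGT independently, so it can still be glycosylated.

Confirm that neither is cleaved, then analyze both beside your glutamine mutant and separately isolated wild-type precursor and product. Express each glycoform as a fraction of that peptide's total signal, unmodified form included. If only the glutamine mutant is low, you have a mutation artifact. If both new constructs also fall, either cleavage or recruitment could be responsible.

Trapping in cells remains an inference from limited work on fragments. Run replicates and compare binding with UDP-GlcNAc present, because UDP or no cofactor conceals the difference.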